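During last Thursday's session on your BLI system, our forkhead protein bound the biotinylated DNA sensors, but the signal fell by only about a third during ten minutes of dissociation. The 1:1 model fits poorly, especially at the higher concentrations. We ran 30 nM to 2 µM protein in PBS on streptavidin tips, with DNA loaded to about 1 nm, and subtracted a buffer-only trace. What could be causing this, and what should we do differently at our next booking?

The likeliest cause is too much DNA on the tips combined with too much protein. At 1 nm loading, protein that dissociates can rebind neighboring DNA before escaping, which makes the off-rate look slow. Forkhead domains also typically bind their sites in the nanomolar range, so at micromolar concentrations you are probably filling weaker, nonspecific sites too, which a 1:1 model cannot describe.

Next comes sticking to the sensor itself, which a buffer-only subtraction does not remove and plain PBS encourages. Aggregation or a dimerizing tag such as GST could also give a slow tail. Spin the protein just before use, and cleave the tag if it is GST.

For the next booking, load DNA to about 0.1 to 0.3 nm, using 10 to 25 nM of a short duplex with one site, then block with biocytin. Add 0.05% Tween 20 and 1 mg/mL BSA to the PBS, and use that buffer throughout. Start with a twofold series from about 200 down to 3 nM, shaking at 1,000 rpm, with five minutes of association and ten to fifteen of dissociation. Use fresh tips for each concentration, keep the buffer-only trace, and subtract matching DNA-free tips exposed to protein.

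Before the full series, spend half an hour testing 200 nM protein on DNA-free, scrambled-DNA and specific-DNA tips. Signal without DNA means surface sticking, while strong signal only on the two DNAs means nonspecific DNA binding. For either, try raising the salt to about 250 mM, remembering that this also weakens specific binding. Dissociate a second specific tip into 1 µM unbiotinylated competitor duplex. If its signal falls much faster, rebinding is the likely culprit, and you can keep competitor in the dissociation wells.

Meanwhile, refit Thursday's lowest two or three concentrations for a rough guide to the range. If the new curves remain biphasic, report an apparent steady-state Kd, provided they plateau, or measure affinity in solution by fluorescence anisotropy.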